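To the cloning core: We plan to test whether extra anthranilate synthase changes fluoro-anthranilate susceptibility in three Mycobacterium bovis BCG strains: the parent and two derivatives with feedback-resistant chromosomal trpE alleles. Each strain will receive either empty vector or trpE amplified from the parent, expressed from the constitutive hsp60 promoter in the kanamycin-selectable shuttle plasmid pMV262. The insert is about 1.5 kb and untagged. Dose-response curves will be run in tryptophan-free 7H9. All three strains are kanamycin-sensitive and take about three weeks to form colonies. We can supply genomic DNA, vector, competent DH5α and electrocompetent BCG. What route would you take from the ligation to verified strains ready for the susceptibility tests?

There are six strains to make from only two plasmids, and each round of BCG colonies costs about three weeks. Ligation products transform BCG poorly, so building and verifying one clone in DH5α should save time and give all three backgrounds identical DNA.

That route assumes the insert is tolerated in E. coli. The hsp60 promoter can be active there, which matters for toxic products, but TrpE is a soluble metabolic enzyme, and this copy comes from the parent and should retain feedback inhibition. I see little reason to expect strong selection against a 1.5 kb insert of this kind. The resistant alleles reside only in the BCG chromosomes and never pass through the cloning host.

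Recombination between plasmid and chromosomal trpE is possible, but should be too rare to justify changing vectors. The missing tag does not hinder DNA verification, and kanamycin selection suits all three recipients. Tryptophan-free medium should also be fine, since none is described as an auxotroph.

A resistant BCG colony is still not proof of a correct transformant. Spontaneous kanamycin resistance can arise, and strongly expressed hsp60 constructs can acquire deletions. Because every recipient already carries trpE, primers within the gene would be uninformative, so verification needs primers in the flanking vector.

I would take the ordinary route, transforming the ligation into DH5α, selecting on kanamycin and sequencing a whole plasmid as the first check. That preparation and empty vector would each be electroporated into the three strains, followed by overnight recovery and plating on supplemented 7H10 with kanamycin. Three colonies per combination would be expanded under selection and frozen early. The second check would be PCR and sequencing across the promoter and cloning site from the cultures that seed the assays. I am confident this will yield correct strains in roughly seven to nine weeks, although increased enzyme activity remains an expectation that sequence alone cannot establish.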